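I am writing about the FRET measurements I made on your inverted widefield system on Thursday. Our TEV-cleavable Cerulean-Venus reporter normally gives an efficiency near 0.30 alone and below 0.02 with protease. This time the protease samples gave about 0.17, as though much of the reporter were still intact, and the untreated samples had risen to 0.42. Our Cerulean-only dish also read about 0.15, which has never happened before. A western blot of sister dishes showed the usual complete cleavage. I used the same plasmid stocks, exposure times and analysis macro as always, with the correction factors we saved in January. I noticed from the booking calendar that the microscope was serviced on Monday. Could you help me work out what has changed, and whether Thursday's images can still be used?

Most likely the service changed the optics or illumination, so January's correction factors no longer apply. Your Cerulean-only dish has no acceptor, so its 0.15 almost certainly reflects undercorrected donor bleed-through. All three samples rose by a similar amount, and the blot confirms cleavage. Thursday's images are probably recoverable if the raw files are unsaturated.

A replaced or swapped emission filter or dichroic is the first suspect. A new or realigned lamp, or reset camera settings, could also alter the channel balance. Compare Thursday's metadata and cell-free backgrounds with an older session, and check the installed filters against the service report. If only the background or camera offset has moved, correcting the subtraction may be enough.

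The quickest test uses Thursday's Cerulean-only images. After subtracting background, plot FRET-channel intensity against donor intensity for a range of cells. The slope is your new bleed-through coefficient, and I expect it to exceed January's. Reanalyse with it, and the protease samples should fall close to zero.

For reliable efficiencies, you also need to remeasure Venus cross-excitation with a Venus-only dish, and the G factor, which relates sensitised emission to donor quenching. Use acceptor photobleaching of the intact reporter, or standards such as C5V and C32V, for the latter. These measurements can be applied retrospectively, provided you use Thursday's settings and the hardware has not changed again, so take them before anyone swaps a filter back. The untreated reporter should then return to about 0.30.

If that configuration cannot be reproduced, report Thursday's data as FRET-to-donor ratios relative to that day's untreated cells, and repeat the session if you need absolute efficiencies. In future, include both single-colour dishes each time and recalibrate after any service.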